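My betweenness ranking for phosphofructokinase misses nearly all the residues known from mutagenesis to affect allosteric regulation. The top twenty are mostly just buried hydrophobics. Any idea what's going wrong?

Probably nothing is wrong with the calculation. Betweenness rewards residues on shortest paths between all pairs, so it naturally picks out the core, while regulatory mutations often lie at effector sites and subunit interfaces.

I'd work through these in order:

- Check that you used the biological tetramer (or the appropriate larger assembly), and that numbering matches the mutagenesis papers. In bacterial PFK, both substrate and effector sites lie between subunits, so a monomer misses the relevant routes.
- Restrict paths to those between the effector and fructose 6-phosphate sites, defined as residues within 4.5 Å of each ligand. NetworkX's current_flow_betweenness_centrality_subset does this while allowing parallel routes.
- Correct for burial by ranking residues against others with similar solvent accessibility. A quick plot of betweenness against accessibility will show how much it dominates.
- Compare active and inhibited structures, if available, and rank residues by contacts gained or lost. Bacillus stearothermophilus PFK has both states.

To judge improvement, test whether known residues rank above burial-matched controls across the whole list. Score ligand-binding mutants separately, since they can alter regulation without transmitting anything, and remember that untested residues aren't negatives.

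If there's still no enrichment, try perturbation response scanning in ProDy, then correlation-weighted networks from molecular dynamics. Static contacts may simply not capture the coupling.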